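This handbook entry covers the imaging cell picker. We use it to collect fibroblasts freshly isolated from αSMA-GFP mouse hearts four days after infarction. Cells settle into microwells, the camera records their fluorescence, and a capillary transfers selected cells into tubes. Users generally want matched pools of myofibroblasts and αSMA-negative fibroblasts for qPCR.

1. Fix under RNA-preserving conditions, permeabilize, and pick by αSMA antibody staining. Green cells are usually genuine at day 4, but around 80% of αSMA-positive cells lack GFP and would qualify as controls.
2. Take controls lacking both signals, because darkness alone does not establish absence of αSMA.
3. Check RNA quality and Acta2 in both pools, because this fixed-cell workflow needs local validation.
4. For living cells, harvest later and confirm agreement by co-staining. Expect over 90% in both directions by day 10, although the biology will have changed.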